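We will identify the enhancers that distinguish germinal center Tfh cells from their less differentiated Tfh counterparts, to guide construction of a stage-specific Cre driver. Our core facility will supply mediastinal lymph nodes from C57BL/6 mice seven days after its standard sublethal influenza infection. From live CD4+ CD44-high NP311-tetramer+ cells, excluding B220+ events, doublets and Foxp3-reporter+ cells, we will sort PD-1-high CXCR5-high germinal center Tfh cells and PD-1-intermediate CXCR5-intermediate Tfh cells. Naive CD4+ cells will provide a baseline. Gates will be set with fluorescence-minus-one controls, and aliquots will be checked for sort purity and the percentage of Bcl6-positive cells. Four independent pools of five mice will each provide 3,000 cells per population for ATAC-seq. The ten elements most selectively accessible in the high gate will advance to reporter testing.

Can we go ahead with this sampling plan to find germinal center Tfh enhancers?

Seven days after influenza infection, germinal centers in the mediastinal node are likely to be only beginning to form. T cells can already express high PD-1 and CXCR5 while engaging B cells at the follicle border, so the high gate may contain many cells that have not entered a germinal center, though results on this differ between labs. The harvest day appears to come from the core's routine, and it may not suit the stage you want.

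This matters because PD-1 also rises with recent antigen receptor signaling, and antigen is still abundant at day seven. The two gates could therefore separate strongly stimulated cells from less stimulated ones at much the same developmental stage. Ranking by selective accessibility would then risk favoring activation elements responsive to NFAT and AP-1, along with early Tfh elements. Either would be costly in a Cre driver, since even transient activity in a precursor permanently labels its descendants.

The planned checks would not expose this. Fluorescence-minus-one controls and reanalysis establish that the intended gates were sorted, but say nothing about where the cells lived. Both Tfh stages express Bcl6, so the percentage positive could look reassuring in each. Naive cells lack both the activation and Tfh programs and cannot tell them apart.

Much of the design is sound. Taking both populations from the same nodes with the same tetramer matches their specificity, environment and handling. The Foxp3 exclusion removes follicular regulatory cells, and the B220 and doublet exclusions make chromatin from attached B cells unlikely. Four independent pools of 3,000 cells per population should be adequate for large accessibility differences with a low-input protocol.

I would not proceed at day seven. I am fairly confident that the timing puts stage specificity at risk, although the exact kinetics depend on the virus and dose. Keep the sorting and replication, and move the harvest to about day twelve to fourteen. Before committing the twenty mice, section nodes from a few animals on that day to confirm established GL7-positive, IgD-negative germinal centers with PD-1-bright CD4 cells concentrated inside them. If they are present, go ahead at that time point.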